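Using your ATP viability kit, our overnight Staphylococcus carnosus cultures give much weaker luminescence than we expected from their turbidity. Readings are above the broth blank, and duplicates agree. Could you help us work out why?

The likeliest explanation is the age of the cultures. Stationary cells contain much less ATP than growing ones while remaining just as turbid, and ATP falls further when a dense culture stands without aeration. The other main possibilities are that the sample is too concentrated or the broth is suppressing the reaction, and that the tough staphylococcal wall is limiting extraction.

You can separate these on one plate. Dilute an overnight culture 1:100 into fresh broth and shake until the OD600 is about 0.3 to 0.5. Assay it promptly alongside overnight culture adjusted to the same OD immediately beforehand, with tenfold dilutions of each. Include an ATP standard, around 100 nM, in both water and filtered spent broth.

If the growing cells are much brighter, the kit is working, and you should sample at a consistent growth stage. If dilution raises the signal per cell, or spent broth dims the standard, dilute your samples into the linear range. A weak standard in water points to the reagent or reader, so try fresh reagent at room temperature in a white plate. If the standards are good but both cultures are weak, mix thoroughly and extend the extraction by five to ten minutes.

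If you need viable numbers specifically from overnight cultures, calibrate against plate counts of cultures of the same age, since low ATP alone does not mean the cells are dead.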